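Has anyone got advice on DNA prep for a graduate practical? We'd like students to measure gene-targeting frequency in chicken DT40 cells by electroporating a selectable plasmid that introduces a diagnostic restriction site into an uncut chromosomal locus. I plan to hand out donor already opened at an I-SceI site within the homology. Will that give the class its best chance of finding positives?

My first choice would be expressing I-SceI in the cells. For HPRT in electroporated HT1080, opening the donor beforehand instead sacrifices roughly two thirds of resistant colonies and most or all targeted ones. DT40 may differ, so check edited clones per viable cell against opened donor before term. Keep your diagnostic change 0.5 to 1.2 kb from the I-SceI site, because close edits are often lost. Base the practical on 0.8 mL electroporations containing 10 micrograms of circular donor and 12.6 to 13.3 micrograms of plasmid encoding nuclear-localized I-SceI.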